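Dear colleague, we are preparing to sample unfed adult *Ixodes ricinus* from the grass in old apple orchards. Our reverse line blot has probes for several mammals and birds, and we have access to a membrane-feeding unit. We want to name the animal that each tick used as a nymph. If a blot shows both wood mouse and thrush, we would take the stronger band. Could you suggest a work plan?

Keep both bands, and do not use strength to choose a stage. In laboratory-reared, membrane-fed *I. ricinus*, blotting detects the larval host in some adults, sometimes without the nymphal host. The picture is not consistent across labs, so test your setup.

Give larvae sheep blood and nymphs chicken blood, and rear controls on chicken throughout. Blot the adults for both, including newly molted ticks.

If sheep appears above control levels, abandon stage assignment. If it is equally common in controls, fix contamination or probe specificity and repeat. If chicken is common and sheep absent, nymphal assignment is reasonable for the conditions tested. Sparse detections are inconclusive. Without a supportive result, report orchard hosts as "larval or nymphal meal, stage unresolved."

*"Why would the larval host show up, and does the reason change your plan?"*

DNA surviving both molts is the likely explanation, although contamination or nonspecific signal could explain some hits. The plan stays the same, because the controls help separate those possibilities. Run the feeding check before naming nymphal hosts.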